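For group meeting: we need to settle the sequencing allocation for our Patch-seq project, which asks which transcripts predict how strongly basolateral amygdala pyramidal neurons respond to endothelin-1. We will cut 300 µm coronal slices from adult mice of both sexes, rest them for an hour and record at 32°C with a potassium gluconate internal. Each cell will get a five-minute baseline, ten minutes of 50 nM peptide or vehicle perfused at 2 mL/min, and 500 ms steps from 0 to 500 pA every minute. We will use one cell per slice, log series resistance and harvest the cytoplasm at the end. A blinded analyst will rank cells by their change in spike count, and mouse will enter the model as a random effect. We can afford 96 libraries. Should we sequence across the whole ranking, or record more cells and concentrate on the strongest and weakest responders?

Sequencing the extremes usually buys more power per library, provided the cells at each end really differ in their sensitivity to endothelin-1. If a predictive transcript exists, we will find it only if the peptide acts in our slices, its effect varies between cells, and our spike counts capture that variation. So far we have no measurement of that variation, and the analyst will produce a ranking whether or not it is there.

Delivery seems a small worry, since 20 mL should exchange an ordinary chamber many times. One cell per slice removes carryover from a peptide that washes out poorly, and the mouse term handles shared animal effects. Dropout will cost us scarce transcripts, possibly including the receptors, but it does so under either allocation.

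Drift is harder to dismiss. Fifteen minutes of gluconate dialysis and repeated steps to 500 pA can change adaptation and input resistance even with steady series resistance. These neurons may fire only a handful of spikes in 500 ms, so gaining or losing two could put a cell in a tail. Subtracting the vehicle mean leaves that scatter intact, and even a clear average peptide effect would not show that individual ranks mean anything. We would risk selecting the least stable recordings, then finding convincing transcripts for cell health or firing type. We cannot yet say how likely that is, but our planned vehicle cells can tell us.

They cannot, however, reveal instability caused by the peptide itself. Could it widen the spread through some target other than the neuron? Our slices contain contractile vessels, and we are bathing them in a potent vasoconstrictor. Tissue movement could give large, variable spike losses that would pass for differences in sensitivity.

Nobody could work out the usable range without trying it in slices. Nanomolar endothelin-1 tends to constrict amygdala vessels, spoil recordings and abolish action potentials, while roughly 200 pM can lower firing with the recording intact. Support for the exact cutoff is limited, so we should confirm it on our rig, but our plan uses 250 times that working dose.

We will therefore drop to 200 pM for a pilot, imaging a large vessel before and during application and reducing the dose further if anything moves. Interleaved vehicle recordings will measure ordinary drift. All 96 libraries stay unspent until stable, still-spiking cells show a spread of responses beyond that drift.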